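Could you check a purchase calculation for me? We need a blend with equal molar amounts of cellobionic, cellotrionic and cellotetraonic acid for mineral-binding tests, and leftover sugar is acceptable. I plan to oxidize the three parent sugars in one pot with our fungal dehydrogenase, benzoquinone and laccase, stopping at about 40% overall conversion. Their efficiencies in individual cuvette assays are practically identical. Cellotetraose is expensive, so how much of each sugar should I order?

Buy enough for a pilot first. Your cuvette values suggest equal amounts, but in one pot the longer sugars may react first, leaving your blend short of cellobionic acid. Support for this comes from just one enzyme, so there is no correction factor to borrow.

1. Run a small equimolar mixture in triplicate under your production conditions, sampling before, near and after 40% conversion.

2. Measure all three sugars and all three acids by chromatography, each against its own standards. Make sure each sugar and its acid add up to a steady total, since contaminating cellulase would distort the answer.

3. Work out each converted fraction, f = acid/(acid + sugar). Then calculate ln(1 − f)/ln(1 − f_cellobiose) for both longer sugars. If these stay at one within error, an equimolar feed is fine.

4. Otherwise, set the starting moles of each sugar to the desired moles of acid divided by its f at your stopping point.

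5. Pilot that revised feed, because changing the proportions can shift the conversions. Place the full order once the three acids come out equal within your tolerance.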